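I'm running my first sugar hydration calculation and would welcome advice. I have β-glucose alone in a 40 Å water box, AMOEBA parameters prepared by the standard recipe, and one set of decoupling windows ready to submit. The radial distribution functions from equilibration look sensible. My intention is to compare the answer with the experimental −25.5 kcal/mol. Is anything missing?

Your distribution functions cannot reveal the largest likely error. The standard recipe shrinks hydroxyl oxygen quadrupoles to 60–70%, a small-alcohol correction that barely changes shell structure but weakens each hydroxyl's hydrogen bonds. Expect it to leave you some 4–6 kcal/mol short of your target magnitude.

First, put your file beside the original gas-phase multipoles. If the ratio is 0.7, divide each component of those quadrupoles by 0.7, and likewise for 0.6. Don't introduce hydrogen scaling. With grid-based distributed multipoles, β should then come out around −26 kcal/mol.

Next, submit three independent sets of windows and quote their spread, which bootstrapping would underestimate. Defining each leg as turning an interaction off, take vacuum electrostatics minus aqueous electrostatics minus aqueous van der Waals. Repeat for α, then mix 64% β with 36% α.

Finally, remember that your target is itself uncertain. Hydrogen-bond donor lifetimes near 8 ps give a second check for β, although the model overestimates them for α.

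Reserve these parameters for solutions under about 0.5 mol/kg, as they aggravate slow diffusion in syrups.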